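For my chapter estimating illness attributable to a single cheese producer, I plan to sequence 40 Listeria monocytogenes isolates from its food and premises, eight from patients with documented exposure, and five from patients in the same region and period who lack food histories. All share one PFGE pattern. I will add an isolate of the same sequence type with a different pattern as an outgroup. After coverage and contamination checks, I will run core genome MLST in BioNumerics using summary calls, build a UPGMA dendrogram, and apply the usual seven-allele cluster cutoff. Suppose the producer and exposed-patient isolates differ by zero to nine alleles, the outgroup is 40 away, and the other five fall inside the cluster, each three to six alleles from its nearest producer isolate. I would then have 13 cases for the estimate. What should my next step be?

Three to six alleles is a close match, well within the nine spanned by your producer and exposed-patient isolates. Your coverage and contamination checks make poor data an unlikely explanation. The shared PFGE pattern adds little, however, since it is much coarser than sequencing, and an outgroup 40 alleles away shows only that you can exclude a fairly distant relative.

Could a much closer relative be living outside this producer? The strain reached the premises from somewhere, perhaps in milk, ingredients or equipment, and the same source could have seeded other businesses. Listeria accumulates core genome changes so slowly that populations separated for years can remain within seven alleles. For eight patients, documented exposure ties the infection to this cheese. For the other five, you have only place, time and similarity, all of which a regional relative could share.

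What would help distinguish those explanations is ancestry. Isolates from the producer should generally fall within its diversity and share mutations that arose there. Isolates from another source may sit on a neighbouring branch, separated by only a few informative changes. UPGMA groups by average distance and assumes a steady clock, so it can merge such branches, while core genome MLST omits intergenic and accessory sequence that might separate them. Taking the nearest of 40 producer isolates also favours a small distance.

The five may well be your producer's cases, and I cannot tell from these distances. If they are not, counting 13 instead of eight inflates the total by over 60%, and any multiplier for underdiagnosis carries that error into your estimate.

Your next step should be a whole-genome SNP phylogeny from the same reads, mapped to a closely related reference with recombinant regions masked, and rooted on your outgroup. Count any of the five that nest with good support among the producer's isolates as probable cases, and leave those outside or unresolved unattributed. Until then, base the estimate on eight, with 13 as the upper scenario.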